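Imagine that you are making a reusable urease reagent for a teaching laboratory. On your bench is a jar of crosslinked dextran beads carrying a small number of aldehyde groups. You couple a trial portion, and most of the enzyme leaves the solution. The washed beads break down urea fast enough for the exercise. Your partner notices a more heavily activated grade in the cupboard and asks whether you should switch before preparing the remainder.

To answer, think about the material underneath those aldehydes. If it were something hydrophobic, like lignin, your partner would have a point. Sparse groups there leave bare surface that grabs protein and probably ruins it. But our jar contains dextran. It is highly hydrated and has little attraction for proteins, which is why we use it for gel filtration. We can follow the ordinary rule and use just enough bonds to hold the enzyme.

So stay with your beads. Couple the remainder in amine-free buffer, at the same loading and for the same time, then reduce the linkages and wash. Work out the fraction of offered activity that disappeared from the liquid, which is your yield. Assay the solid too, and divide its activity per milligram of bound protein by that of free urease, which gives your recovery. Then reuse a sample several times.

You would consider the denser grade if attachment or lifetime proved inadequate. As things stand, extra bonds would risk distorting an enzyme that already does its job.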